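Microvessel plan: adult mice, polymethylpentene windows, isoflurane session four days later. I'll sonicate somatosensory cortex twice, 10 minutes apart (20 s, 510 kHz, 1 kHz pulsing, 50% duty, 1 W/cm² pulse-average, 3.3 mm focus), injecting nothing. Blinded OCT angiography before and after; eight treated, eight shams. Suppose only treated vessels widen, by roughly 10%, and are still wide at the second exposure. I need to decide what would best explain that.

Isoflurane dilates vessels, recent surgery inflames them, and coupling gel can cool the cortex. Matched shams share all of these, along with the imaging light, so the explanation must involve the sound itself.

Injury or barrier opening deserves consideration, but 1 W/cm² corresponds to roughly 0.17 MPa and a mechanical index near 0.24. Such pressures can approach barrier opening with injected microbubbles, but without them cavitation damage needs several times more. OCT angiography also detects moving blood cells, so leaked plasma would not broaden vessels as escaping dye can.

The window and adjacent bone could absorb sound and warm the cortex. At a time-averaged 0.5 W/cm² for 20 seconds, brain absorption gives roughly 0.2°C, and a thin polymethylpentene sheet probably adds only tenths of a degree. Bone may warm more, but that heat would dissipate well before ten minutes, making it a poor explanation for sustained 10% widening.

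The best explanation is a real, sustained vasodilation evoked by ultrasound, probably through mechanical stimulation rather than injury or heating. These data cannot distinguish direct action on vessel walls from signalling through neurons or astrocytes. The second exposure acts on already dilated vessels, so both responses should be referred to the original baseline.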